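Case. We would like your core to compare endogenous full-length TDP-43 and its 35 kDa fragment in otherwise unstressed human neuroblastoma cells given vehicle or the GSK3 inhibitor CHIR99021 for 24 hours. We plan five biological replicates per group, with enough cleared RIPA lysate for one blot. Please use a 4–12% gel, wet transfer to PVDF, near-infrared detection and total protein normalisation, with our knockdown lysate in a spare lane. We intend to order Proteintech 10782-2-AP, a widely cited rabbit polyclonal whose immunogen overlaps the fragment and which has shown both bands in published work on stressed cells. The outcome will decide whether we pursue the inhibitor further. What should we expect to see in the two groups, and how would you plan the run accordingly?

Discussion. The antibody has shown both bands in stressed cells, so let's ask whether that carries over to yours. From what I know of TDP-43, much of the 35 kDa fragment comes from caspase cleavage, which stress greatly increases. Your cells are unstressed, so the fragment may be a trace species before the inhibitor does anything. If you hope to see it fall, there may be no measurable signal to fall from.

Does the immunogen overlap reassure us? Only partly. As I know this antibody, it was raised against the N-terminal portion of the protein, and the fragment lacks roughly the first ninety residues. Some of the polyclonal mixture will therefore recognise only full-length protein. That handicap could be harmless with abundant fragment and decisive here. The knockdown lane tests specificity, but cannot show that a blank region means no fragment.

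The gel should separate 43 from 35 kDa comfortably, and your transfer and normalisation are suitable, so I would leave those alone. Clearing RIPA lysate could discard aggregated fragment, though that is less worrying without stress and mainly limits the conclusion to soluble protein. Might CHIR99021 itself induce cleavage? It could if toxic, but we cannot rely on that for a signal.

So I expect a strong full-length band in both groups, perhaps modestly changed by treatment, and a faint or undetectable fragment in both. I am fairly confident about the faintness and unsure of any drug effect. The risk is spending your only blot and dropping the inhibitor over something we could not measure.

I would hold the ten samples and first run a pilot on fresh, untreated cells, comparing your antibody with one against the C-terminus, which the fragment retains. Include the knockdown and a dilution series of staurosporine-treated lysate to locate the fragment and establish sensitivity. Run the real blot with whichever antibody gives a quantifiable, knockdown-sensitive basal fragment while keeping full-length signal linear. If neither does, use it for full-length protein alone and treat the fragment question as unanswered, with no weight against the inhibitor.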